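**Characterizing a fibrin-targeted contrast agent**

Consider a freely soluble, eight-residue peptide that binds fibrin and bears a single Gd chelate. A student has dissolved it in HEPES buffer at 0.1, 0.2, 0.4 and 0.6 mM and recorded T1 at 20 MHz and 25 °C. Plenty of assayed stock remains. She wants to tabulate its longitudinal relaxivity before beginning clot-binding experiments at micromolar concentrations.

Widen the series to about a hundredfold, from 0.02 to at least 2 mM Gd, and give every solution its own relaxivity:

r1(c) = [1/T1(c) − 1/T1(buffer)]/c

Here T1 is in seconds and c is in mM Gd. Prepare the buffer and weakest solutions in replicate, since a small blank error produces a spurious trend proportional to 1/c.

The customary slope of 1/T1 against c presumes that the molecules behave alike in every tube. Good solubility does not guarantee this. Even short, hydrophilic peptides can associate, and their slower rotation may raise r1 about twofold over this span. Four closely spaced points can conceal the curvature and overstate the dilute value.

Graph the individual values, with uncertainties, against log c. Tabulate a single relaxivity only if they agree. Otherwise, list each with its concentration and take the low-concentration plateau as the unassociated value. If none appears, the lowest dependable value is probably an upper bound.

This association has been inferred for only a few peptides, without direct sizing, so each new conjugate needs its own graph.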